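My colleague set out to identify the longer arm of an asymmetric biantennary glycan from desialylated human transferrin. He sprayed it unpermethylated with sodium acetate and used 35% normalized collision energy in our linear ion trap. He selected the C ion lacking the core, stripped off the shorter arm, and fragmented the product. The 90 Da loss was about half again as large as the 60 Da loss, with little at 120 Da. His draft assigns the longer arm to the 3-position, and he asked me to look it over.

The spectrum does not support that assignment, and it favors the 6-position. The draft treats the largest peak as diagnostic, but a 1→3 linkage requires the 90 Da loss to be at least five times both the 60 and the 120 Da losses. His 90/60 ratio is only about 1.5.

The order of his cleavages explains this value. When the 3-arm is the last thing removed from the branching mannose, a pure 1→6 ion gives 60, 90 and 120 Da losses of about 4 : 6±1 : 1±0.5. The familiar 5 : 3.5±1 : 1±0.5 applies when the core leaves last or the residue was never branched. He should not fall back on calling it a mixture, since his 90 Da loss is within range for his route.

I would ask for one more acquisition from the intact glycan, taking off the shorter arm before the core. If the ratio drops to around 0.7, he should report a longer 6-arm. Because the reference values are not widely validated, he should also run a known isomer both ways on our trap.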